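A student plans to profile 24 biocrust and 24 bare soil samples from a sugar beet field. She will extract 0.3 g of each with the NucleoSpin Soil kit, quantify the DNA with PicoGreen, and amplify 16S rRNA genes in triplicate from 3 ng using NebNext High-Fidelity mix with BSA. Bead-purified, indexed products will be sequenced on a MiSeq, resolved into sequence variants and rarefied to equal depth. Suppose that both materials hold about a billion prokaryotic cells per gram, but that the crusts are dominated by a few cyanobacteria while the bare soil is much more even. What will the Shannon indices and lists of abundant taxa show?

Every reaction starts from 3 ng and every library is rarefied, so the data describe proportions rather than cell numbers. That suits this comparison, because Shannon diversity depends on proportions, and 3 ng holds very roughly half a million bacterial genomes, ample to represent either community. Differences in lysis and 16S copy number will shift individual percentages, but are unlikely to erase strong dominance.

The crusts will therefore have clearly lower Shannon indices, with a few cyanobacterial variants heading their list and taking a large share of reads. Bare soil will score higher, with reads spread across many modestly abundant taxa, probably including Actinobacteria, Proteobacteria, Acidobacteria and ammonia-oxidising archaea.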